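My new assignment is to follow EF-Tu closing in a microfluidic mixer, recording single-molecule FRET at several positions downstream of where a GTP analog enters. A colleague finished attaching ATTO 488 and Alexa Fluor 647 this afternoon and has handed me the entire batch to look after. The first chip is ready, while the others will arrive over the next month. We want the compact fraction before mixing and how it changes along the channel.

First, I must keep a working portion unfrozen, dark and on ice, and get it onto that chip as soon as possible. Only the backup goes in the freezer. For later chips, I will label small fresh batches.

Freezing everything would be convenient, but this labeled protein sometimes thaws with an extra population at E = 0.9–1, even when flash-frozen in 25% glycerol. That overlaps the compact peak near 0.82. In my mixer, it would look like molecules that were already closed at the inlet.

I will record replicate never-frozen references with GDP and the analog. For these, I incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, then dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA.

Every session and every thawed tube starts with the GDP control. If the doubly labeled fraction above 0.9 rises beyond fresh replicate variation, I relabel, because cutting those bursts would remove real closed molecules. Neither the artifact's frequency nor shelf life on ice is known, so this control decides.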